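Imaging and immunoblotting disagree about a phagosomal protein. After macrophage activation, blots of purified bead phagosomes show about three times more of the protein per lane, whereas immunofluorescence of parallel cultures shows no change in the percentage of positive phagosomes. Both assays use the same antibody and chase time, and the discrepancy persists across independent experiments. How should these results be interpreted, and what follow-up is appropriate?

Both results may be right, because the blot measures average amount while percent positive measures how many phagosomes cross a threshold. Tripling the protein on already positive phagosomes would leave that percentage unchanged. I'd follow up in this order:

1. Measure intensity in the existing images, provided they are unsaturated and share settings. Compare background-subtracted rim fluorescence for about 100 phagosomes per condition per experiment. A roughly threefold increase resolves the discrepancy.

2. Check what each lane represents. Activation can change phagosome yield and protein content, so load equal bead numbers and run a dilution series to confirm linearity. Don't assume LAMP1 stays constant.

3. Test purity by blotting for ER, mitochondrial and cytosolic markers alongside whole lysates. If activation induces the protein, contaminating material could explain the increase. Beads added after homogenization and then purified will reveal binding during isolation.

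4. Consider epitope masking, since a binding partner could hide the protein in fixed cells but not on a denaturing blot. Try methanol fixation or a second antibody, with a knockdown to confirm specificity.

If intensity in cells is flat, stain the isolated phagosomes and measure them by flow cytometry, which links the two assays. Until then, report more protein in the phagosome fraction with an unchanged proportion of positive phagosomes, and hold off on claiming increased recruitment.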